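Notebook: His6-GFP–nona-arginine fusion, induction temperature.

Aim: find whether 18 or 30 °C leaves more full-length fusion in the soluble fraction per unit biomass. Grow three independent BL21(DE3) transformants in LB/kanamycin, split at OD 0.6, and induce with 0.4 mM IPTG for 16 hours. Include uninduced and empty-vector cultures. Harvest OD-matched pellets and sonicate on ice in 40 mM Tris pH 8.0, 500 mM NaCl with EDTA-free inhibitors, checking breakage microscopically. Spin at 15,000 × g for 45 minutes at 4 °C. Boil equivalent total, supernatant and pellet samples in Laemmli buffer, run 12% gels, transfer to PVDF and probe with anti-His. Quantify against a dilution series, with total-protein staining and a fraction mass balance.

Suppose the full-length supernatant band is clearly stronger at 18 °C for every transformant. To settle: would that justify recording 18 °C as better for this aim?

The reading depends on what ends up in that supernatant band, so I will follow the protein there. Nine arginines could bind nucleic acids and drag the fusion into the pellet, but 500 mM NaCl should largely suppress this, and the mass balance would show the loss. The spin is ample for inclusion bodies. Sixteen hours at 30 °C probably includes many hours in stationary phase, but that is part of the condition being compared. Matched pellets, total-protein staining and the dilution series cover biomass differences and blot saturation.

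Could the arginines make soluble protein escape detection? That would be a real worry if yield were measured in a nickel eluate, because cationic fusions can pass through the column despite being soluble, possibly with their tags masked. Here the supernatant goes straight into boiling Laemmli buffer, which breaks up native interactions before the antibody meets the tag.

Slight trimming of the tail could go unresolved on the gel, but it would mislead the ranking only if it were much greater in the colder culture. Cooling generally slows proteolysis, and the OmpT-deficient host and cold lysis with inhibitors limit it in both sets. An OmpT-positive strain or a long, warm lysate incubation would give me more pause.

I would go ahead as planned and, given a clearly stronger band in every transformant, record 18 °C as better for this aim.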